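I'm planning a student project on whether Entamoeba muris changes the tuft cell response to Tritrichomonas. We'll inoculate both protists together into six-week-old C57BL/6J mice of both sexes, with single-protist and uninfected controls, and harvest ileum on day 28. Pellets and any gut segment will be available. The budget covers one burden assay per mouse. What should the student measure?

With only one measurement, ask whether it counts the organisms living in the host or just those on their way out. The second can be a poor guide to the first, since the fraction leaving need not be constant.

Pellets would probably tell your student mostly about shedding. If the amoeba reduced the resident population, they could miss the loss, and a weaker tuft response would look like active inhibition.

You might reason that ileal contents must be best, being next to the responding cells, but in practice their qPCR is patchy and highly variable. Succinate also disappoints, remaining abundant in the cecum when tuft responses are reduced.

Spend the assay on cecal Tritrichomonas. It can fall while fecal copies don't, and it is the measure that correlates with ileal Pou2f3 and Sucnr1. Have the student bead-beat about 150 mg of cecal contents, heat for five minutes at 95°C, beat again and finish the extraction. Quantify ribosomal DNA against amplicon standards, reporting copies rather than organisms. Compare the groups' transcripts at similar cecal burdens, allowing for sex, before entertaining metabolic or immune explanations.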